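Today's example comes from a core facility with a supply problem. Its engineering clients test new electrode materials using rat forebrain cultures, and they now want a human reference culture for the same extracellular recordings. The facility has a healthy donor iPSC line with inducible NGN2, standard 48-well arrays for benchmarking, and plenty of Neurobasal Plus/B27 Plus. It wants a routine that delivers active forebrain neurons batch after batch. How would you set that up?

The obvious routine is to induce the cells and plate them in Plus. You would get spikes, but the label on your product would be wrong. NGN2 alone gives little forebrain character, and early Plus sends even well-patterned neurons toward posterior fates. So we pattern first, and we withhold Plus for a week after replating.

Begin with six days of 500 nM LDN193189, 1 µM PD0325901 and 1 µM IWP2. Use E6 on the first day and N2B27 afterward. Four days gets you PAX6 RNA, but strong protein needs six. Don't substitute XAV939 for IWP2, because it lets neural crest through. Confirm PAX6 and FOXG1 with little SOX10. Only now do you wash and give two days of doxycycline at 2 µg/mL.

Next comes the step to underline. Replate in standard Neurobasal with B27 minus vitamin A. Add your maturation factors, doxycycline, 10 µM Y-27632 and 500 nM of the Notch inhibitor RO4929097. Spot 30,000 cells with dilute Matrigel onto PEI-coated electrodes, and call that day zero.

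On day two, exchange 70% with the same mixture. On day five, treat for an hour with 1 µg/mL mitomycin C, then change completely to retinoid-free medium with 100 nM RO4929097. On day seven, bring out the Plus, which now encourages firing and scarcely disturbs identity. Feed by half changes every four to five days.

On day fourteen, you want roughly eight cells in ten staining for FOXG1 and for TBR1, with HOXA1 and PRPH low. Without astrocytes, expect spikes in the third week and a peak near the sixth, and allow seven weeks for network-like bursts.

Finally, experience with this routine is narrow, so check those markers in your donor's cells with immediate, postponed and omitted Plus. And tell clients the neurons are telencephalic, because specifically cortical identity is less certain.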